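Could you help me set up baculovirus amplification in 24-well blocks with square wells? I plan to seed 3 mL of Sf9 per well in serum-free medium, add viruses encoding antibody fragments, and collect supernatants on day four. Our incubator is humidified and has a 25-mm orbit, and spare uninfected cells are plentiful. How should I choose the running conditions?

The material handiest for setting up is smaller than the material you must keep suspended. Since doubling a particle's width quadruples its settling rate, even modest growth can defeat mixing tuned on a small substitute.

If you optimize on those spare cells, you may pick a speed that lets swollen, infected ones sink, and get erratic stocks.

That happens in 2-mL, round-well, U-bottom plates on a 3-mm orbit, where amplification needs about 1,200 rpm even if healthy Sf9 grow well at a lower speed. Don't copy that number, because your wells and orbit produce a different flow.

Instead, test a range within your shaker's rating using visibly swollen, infected Sf9 at 3 mL. Immediately after stopping, look for sediment and count the upper liquid, then resuspend and recount. Choose a speed with matching counts, no deposit, preserved viability and a dry seal, and check its titers against flasks.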